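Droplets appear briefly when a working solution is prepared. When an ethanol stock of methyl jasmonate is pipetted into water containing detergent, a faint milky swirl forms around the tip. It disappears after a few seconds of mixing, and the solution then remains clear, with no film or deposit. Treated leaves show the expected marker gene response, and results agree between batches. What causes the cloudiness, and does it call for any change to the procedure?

The cloudiness is a temporary emulsion, and the procedure needs no change. Methyl jasmonate is an oil that dissolves readily in ethanol but only sparingly in water. Near the tip, the ethanol disperses while the local methyl jasmonate concentration is still above its solubility, so tiny droplets form and scatter light, just as when water is added to ouzo. Mixing dilutes and redissolves them, helped by the detergent. The clear final solution and consistent marker response indicate that the dose is being delivered.

Adding the stock below the surface while stirring will shorten the swirl, but this is optional. Revisit the method only if cloudiness persists or an oily film appears, for example when preparing a much higher concentration.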